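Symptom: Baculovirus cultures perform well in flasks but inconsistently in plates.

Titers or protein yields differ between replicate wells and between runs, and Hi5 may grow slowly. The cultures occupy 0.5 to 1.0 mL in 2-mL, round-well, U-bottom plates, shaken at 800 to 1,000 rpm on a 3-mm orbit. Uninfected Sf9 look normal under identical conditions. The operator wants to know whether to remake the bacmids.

Larger cells sink faster, in proportion to their diameter squared. Hi5 and infection-swollen Sf9 can therefore drop out of suspension while healthy Sf9 controls look perfect.

Diagnosis: Examine affected wells for sediment as soon as the platform stops. Take counts from the top of the culture before and after pipetting it up and down. If the later count is higher, cells were settling.

Remedy: Run every stage at 1,200 rpm, including virus amplification in Sf9. The present range is about 200 to 400 rpm too low, and slowing down to spare infected cells makes matters worse. Reamplify doubtful stocks at the corrected speed. Maintain 27 °C and roughly 70% humidity with a breathable seal, for no longer than about four days.

Confirmation: The figure reflects one laboratory's practice, with no established ceiling. Repeat the diagnosis on Hi5 and swollen Sf9, making sure that viability holds and the seal stays dry, and compare output with flasks. Suspect the bacmids only after settling has been excluded.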